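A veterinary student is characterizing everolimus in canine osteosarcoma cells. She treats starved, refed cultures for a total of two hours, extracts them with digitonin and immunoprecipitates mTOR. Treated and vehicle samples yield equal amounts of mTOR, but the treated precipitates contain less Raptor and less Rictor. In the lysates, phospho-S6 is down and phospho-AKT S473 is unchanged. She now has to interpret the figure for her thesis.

Does steady phospho-AKT mean that the Rictor result is wrong?

No. Brief everolimus can reduce recovery of both partners while sparing phospho-AKT. Selective signaling effects do not guarantee selective effects on extracted complexes.

How should she quantify and describe it?

She should divide Rictor by precipitated mTOR, divide that by the vehicle ratio, and report reduced recoverable association. Evidence comes mainly from mouse fibroblasts, so she should confirm with replicates and a reciprocal pull-down.

Would suppressed phospho-AKT have predicted Rictor loss?

No. ATP-competitive inhibitors can suppress it while leaving Rictor recovery intact.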